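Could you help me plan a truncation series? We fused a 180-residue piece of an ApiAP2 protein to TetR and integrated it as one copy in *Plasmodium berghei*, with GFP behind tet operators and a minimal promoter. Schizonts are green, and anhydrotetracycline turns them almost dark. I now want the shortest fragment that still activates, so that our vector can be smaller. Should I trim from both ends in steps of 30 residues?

First establish that there is activity to map. In *P. berghei*, bare TetR can drive such a reporter, and the drug releases the whole protein from DNA, so every truncation could look functional even if your domain does nothing.

Make a single-copy TetR-only line with the same locus, promoters and GFP, and confirm similar protein levels. Compare untreated schizonts across independent experiments. The domain's activity is mean fusion fluorescence minus mean TetR-only fluorescence. Start trimming only if that excess is significant, and score each fragment against the same baseline.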